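Read hastily, a sizing column suggests that nanodiscs emerging together hold equal numbers of proteins. Yet these belted lipid patches can emerge alike with two proteins in a larger belt or one in a smaller, probably because protein displaces lipid. Whenever different objects share an apparent size, the expected one gets credit for both.

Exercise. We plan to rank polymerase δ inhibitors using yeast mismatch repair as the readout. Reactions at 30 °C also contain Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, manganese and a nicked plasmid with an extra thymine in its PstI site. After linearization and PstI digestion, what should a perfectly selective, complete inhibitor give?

Solution. Fragment length, like elution position, can belong to two things: here, repaired DNA and unrepaired DNA broken at the site. Expect faint fragments to persist, making complete inhibition look partial.

They arise because PstI nicks the insertion-free strand of the unrepaired site. Where Mlh1-Pms1 has nicked the other strand within about five nucleotides, the molecule usually separates without any synthesis.

Define full inhibition with a tube lacking polymerase but retaining everything else, including Msh2-Msh6. Subtract its percent cleaved from every reading. A tube without Msh2-Msh6 is unsuitable, since it should lose those nicks and can overstate background through increased strand displacement. Establish that the signal depends on the mispair by substituting Msh2-Msh6(F337A), which binds mispairs poorly but still restrains displacement.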